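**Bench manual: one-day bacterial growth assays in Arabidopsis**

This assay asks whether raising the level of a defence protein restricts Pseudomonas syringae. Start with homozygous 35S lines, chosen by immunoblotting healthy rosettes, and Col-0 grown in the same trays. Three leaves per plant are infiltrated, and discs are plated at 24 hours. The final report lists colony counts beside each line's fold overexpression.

Within a day of infiltration, 35S output can go down, go up or stay put, so healthy rosettes may misrepresent it.

1. Punch expression discs from infiltrated leaves at plating and at 14 to 20 hours, because the phenotype develops there.
2. Assay combined native and transgenic RNA and protein, since turnover may change too.
3. Calculate overexpression as infected line over infected Col-0, because native induction can eliminate the transcript difference.
4. Compare each line with its time-matched mock to see your own trend. Evidence is sparse, and disagreement between labs remains unexplained.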